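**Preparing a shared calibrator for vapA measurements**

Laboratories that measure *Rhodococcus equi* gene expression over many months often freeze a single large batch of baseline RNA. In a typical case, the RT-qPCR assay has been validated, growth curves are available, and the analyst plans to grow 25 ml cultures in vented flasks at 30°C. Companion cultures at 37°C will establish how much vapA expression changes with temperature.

Flask material belongs in the recipe. Certain plastics induce vapA despite the low temperature, and a calibrator elevated fiftyfold would make every later fold change fifty times too small. A catalog number gives no assurance, since manufacturing lots differ.

Specify glass for both starter and main cultures. Dilute overnight 30°C starters to OD600 0.1 in brain heart infusion at about pH 7, placing 25 ml in each loosely capped 250 ml flask. Shake three independent cultures per temperature at 200 rpm. Sample at equivalent growth phases, make sure the pH has held, and stabilize the RNA without delay.

Before freezing aliquots, confirm that normalized expression differs by approximately two orders of magnitude between temperatures and that the cooler cultures are negative for VapA by immunoblot.

Knowledge of this effect rests on overnight tube cultures, and its magnitude in flasks is unknown. To qualify disposable flasks, run several from each lot beside glass at 30°C under identical conditions. Accept and log only those lots that agree within replicate variation.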